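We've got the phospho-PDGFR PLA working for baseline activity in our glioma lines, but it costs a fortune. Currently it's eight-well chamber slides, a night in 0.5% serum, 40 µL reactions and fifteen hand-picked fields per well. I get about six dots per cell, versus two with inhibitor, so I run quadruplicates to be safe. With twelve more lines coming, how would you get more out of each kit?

I'd drop to duplicate wells and image more cells in each, which halves the cost straight away. Six dots versus two should be easy to resolve with 200 or so cells per well. Check first by reanalyzing your existing quadruplicates as pairs to see whether the conclusion holds.

- Replace hand-picking with a tile scan or fixed grid, focusing on DAPI, and count automatically with fixed thresholds. Short z-stacks catch dots you'd otherwise miss.

- Shrink the area. A 5 mm hydrophobic ring or a 384-well imaging plate needs roughly 15 to 20 µL. Keep it well humidified, since drying creates background.

- Keep the inhibitor control for every line, as background will vary, but use just one well for each antibody-omission control. Include a known positive line in each batch.

- Blot the twelve lines for total PDGFR first and set aside clear negatives.

Duplicates at half the volume give you about four times as many conditions per kit. Validate that format on one established line, and spend some of the savings on an independent repeat, which tells you more than extra wells. I wouldn't dilute the probes or enzymes with so few dots to spare.

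In that pilot, also compare 10% with 0.5% serum, each with and without inhibitor. Starvation can lower baseline signal by cutting some cells' own ligand production, though this may not apply to PDGF in glioma. Serum can supply PDGF too, so extra dots needn't mean autocrine activity.

If you only need to rank the lines, try a phospho-PDGFR ELISA and reserve PLA for confirmation.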